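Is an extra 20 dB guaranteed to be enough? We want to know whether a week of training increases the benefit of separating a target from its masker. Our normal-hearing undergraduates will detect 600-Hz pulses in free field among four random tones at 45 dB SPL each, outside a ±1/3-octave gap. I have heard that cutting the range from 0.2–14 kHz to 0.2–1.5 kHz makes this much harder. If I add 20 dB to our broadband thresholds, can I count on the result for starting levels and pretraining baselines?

Thresholds with a three-octave masker around the signal average about 20 dB above those with a six-octave one, far more than the 4 dB expected from packing the tones closer. Leaving that much room is the right default, but it is no guarantee. The figure is an average, and co-located sources may need more. It also isn't a like-for-like comparison, since listeners, practice and tone density could all contribute, and the cause is unknown. That makes it unsuitable as a baseline for a training study.

First interleave quiet, broadband, narrow and density-matched broadband conditions in a few listeners with co-located sources, allowing for the matched masker's higher total level. Drop the allowance only if the gap vanishes without matching. For a first estimate of the narrow threshold, try tones of the same count, level and timing within a third of an octave of the signal, and start above that.

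Use the 20 dB for planning, and judge training by co-located minus separated thresholds measured within each range, with ranges interleaved in the same students before and after.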